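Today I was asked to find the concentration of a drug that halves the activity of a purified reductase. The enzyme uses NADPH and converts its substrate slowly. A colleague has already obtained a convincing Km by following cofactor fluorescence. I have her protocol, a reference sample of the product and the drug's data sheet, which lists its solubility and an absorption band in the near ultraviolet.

I should stop the reactions at a fixed time and quantify their product by chromatography with mass spectrometry. Product starts from essentially zero, so even a little turnover can stand out.

Her protocol is tempting, but her Km says nothing about how it performs with this drug present. Below saturation and under inhibition, very little NADPH will be consumed, and the drug is likely to dim what I see. Background signal loss in a blank could then exceed the entire decline in a reaction. Subtraction might hand me activities below zero or far above 100%. Separate NADPH standards for each dose would change the scale without rescuing the sign.

My order of work is to verify that only one product forms, establish a linear incubation time, and run the dose series slightly below Km. I will include solvent controls and drug-containing blanks without enzyme. After stopping with cold acetonitrile, I will add internal standard and convert peak-area ratios to concentrations using the reference product. Concentration divided by time gives each rate, and a sigmoidal fit of percent control against log dose gives the IC50.

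This precaution rests on narrow evidence. Reading the same wells optically first will show whether inhibited slopes clearly exceed their blanks.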